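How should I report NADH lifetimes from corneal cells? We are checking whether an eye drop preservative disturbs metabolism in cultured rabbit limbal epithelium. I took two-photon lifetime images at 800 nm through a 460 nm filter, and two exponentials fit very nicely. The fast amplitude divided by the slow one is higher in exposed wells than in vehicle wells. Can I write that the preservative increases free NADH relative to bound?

That sentence could announce a metabolic effect when the cells have merely lost some keratin. Limbal epithelium is rich in this protein, which emits through your filter with a lifetime of about 1.5 ns, within the range of bound NADH. Your fit can absorb it into the slow term and still look excellent. It also overlaps mitochondria in the image, so a mask will not reliably exclude it.

The biggest improvement is to reacquire at 720–750 nm, collecting near 450–470 nm. Keratin interference climbs steeply from about 780 nm and may dominate at 800 nm. Go about it this way:

1. Record NADH, keratin and a mixture of the two from roughly 725 to 810 nm on your microscope.
2. Repeat with the limbal cells and a keratin-free type, such as stromal fibroblasts. If only the epithelium drifts toward 1.5 ns, suspect keratin. Use one wavelength below that drift for every well.
3. Fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with your instrument response. A third term is unlikely to separate out keratin.
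4. Compare distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate components, though keratin still contributes.
5. Immunoblot exposed and vehicle cultures for keratin. If practical, also silence keratin 5 or 14 beside a non-targeting control. A shorter τm after silencing points to interference, which can persist even at short wavelengths.

Call a₁/a₂ an apparent free-to-bound ratio. When keratin provides a fraction k of the slow amplitude, you measure about (1 − k) times the true ratio. You do not know k, and silencing cannot supply it, because it may also change metabolism, pH or viscosity. This advice rests mainly on solutions and skin cell monolayers, so use your own sweep to check it in cornea.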